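How many things does one mutation break? Some signalling enzymes have a domain that both grips partners and presses on the catalytic region to activate it. Mutating the grip can disturb the activating surface too, so lost activity, readily blamed on lost partners, possibly has another source.

Protein engineers meet a similar difficulty with trypsin's precursor. Exchanging its removable leading segment for a different cutting site lowers yield and activity, possibly because the segment also helps folding. Each time, a part treated as having one job appears to have two.

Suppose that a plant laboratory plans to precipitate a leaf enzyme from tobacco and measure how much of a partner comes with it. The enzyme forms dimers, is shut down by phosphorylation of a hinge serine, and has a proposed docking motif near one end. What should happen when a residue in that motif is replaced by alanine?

Binding may well fall, but the motif, like the grip or leading segment, could have a second influence, here on the hinge. A fall would then exaggerate its importance for docking. Whether this enzyme behaves that way is unknown, but the human protein GEF-H1 does. Alanine at position 399 abolishes binding to one partner by increasing inhibitory phosphorylation at position 886.

The laboratory should test the normal enzyme and the motif mutant, each with the hinge serine intact or replaced by alanine, which cannot be phosphorylated. It should measure partner and hinge phosphorylation per unit of precipitated enzyme. If the motif mutant gains phosphate, and the double binds like the hinge-only mutant, the residue is dispensable for binding and probably acts through regulation.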